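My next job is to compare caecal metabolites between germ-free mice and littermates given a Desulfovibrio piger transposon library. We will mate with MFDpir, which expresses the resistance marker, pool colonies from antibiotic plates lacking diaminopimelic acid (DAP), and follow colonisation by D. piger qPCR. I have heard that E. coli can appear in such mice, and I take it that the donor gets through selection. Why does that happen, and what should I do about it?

I am treating an inference as an observation. E. coli does sometimes appear in stool DNA after dosing with Bilophila wadsworthia libraries made using MFDpir. Donor survival is the best candidate, given that a resistant donor faces only DAP withdrawal, but an unrelated E. coli introduced during handling would look the same in a species profile. Nor should I assume that D. piger libraries behave identically.

Our qPCR is blind to E. coli, so I will grow the gavage material and stool from library-only mice in air, on agar with and without DAP. MFDpir will be the positive control, and pir PCR on colonies will help identify their source.

Should the pool contain donor, it is worth attempting another, independent counterselection that spares D. piger, then retesting before dosing. Clean inoculum and stool will let me proceed, quoting the detection limit. Finding E. coli would not tell me which metabolites, if any, it had changed. I would then report a mixed exposure and repeat the main metabolite comparisons using pure D. piger.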